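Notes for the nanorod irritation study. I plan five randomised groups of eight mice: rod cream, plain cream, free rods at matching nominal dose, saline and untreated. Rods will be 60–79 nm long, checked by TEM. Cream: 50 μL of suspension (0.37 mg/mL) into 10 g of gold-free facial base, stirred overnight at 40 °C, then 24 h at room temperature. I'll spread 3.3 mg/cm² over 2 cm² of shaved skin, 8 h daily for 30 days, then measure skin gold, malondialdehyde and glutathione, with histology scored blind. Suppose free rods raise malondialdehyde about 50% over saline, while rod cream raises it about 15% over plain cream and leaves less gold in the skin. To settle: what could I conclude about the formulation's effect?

The obvious reading is that the cream reduces both gold retention in skin and the lipid peroxidation caused by the rods. Each rod group has its own vehicle control, so any effect of the base alone is accounted for.

Could preparation undo this by changing the rods or losing the dose? The cream contains 18.5 μg of rods in 10 g, so each 6.6 mg application carries about 12 ng, matching the free rods. Stirring does not consume gold, and overnight mixing should spread it through the batch. Substantial reshaping is unlikely at just 40 °C. The rods may cluster or acquire a coating of cream ingredients, but those are ways in which a formulation acts, so they belong to the effect being measured.

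The straightforward reading holds, provided the gap between the two increases exceeds the variation among mice. I will test that directly as the rod-by-vehicle interaction and report its confidence interval, with glutathione and blind histology showing whether the wider tissue response agrees. If it does exceed that variation, I can conclude that, at the same applied dose over 30 days, this cream lessens the rods' oxidative effect, cutting the malondialdehyde rise from about 50% to about 15%. The lower skin gold makes reduced delivery the simplest explanation, without requiring each rod to have become less harmful.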